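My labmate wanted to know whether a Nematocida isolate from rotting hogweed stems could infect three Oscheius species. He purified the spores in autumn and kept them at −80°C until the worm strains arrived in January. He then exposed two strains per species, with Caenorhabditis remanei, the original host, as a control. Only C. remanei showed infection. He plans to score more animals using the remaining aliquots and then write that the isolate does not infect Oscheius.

I told him to spend that effort on a new purification. Scoring more animals tightens the 95% upper bound, roughly 3/n for no infections among n worms, but the bound describes only the inoculum used. If storage has erased its ability to infect a marginal host, he will just measure that failure more precisely. Infection in C. remanei offers no assurance, since a permissive host may succumb even to weakened spores.

He should stage all six strains for harvest day, purify from live infected worms, filter out animals and eggs, count, and plate immediately without freezing. Each strain should get matching standard and higher doses, alongside C. remanei and spore-free controls. He should score meronts and spores after about 72 hours at 23°C, then revisit negatives at 120 hours.

Infection with fresh spores alone would mean weak susceptibility. Another blank would justify "no infection detected under these conditions". Storage loss is poorly documented and may not affect his isolate. If an Oscheius strain proves susceptible, retesting that same preparation after storage would check this.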